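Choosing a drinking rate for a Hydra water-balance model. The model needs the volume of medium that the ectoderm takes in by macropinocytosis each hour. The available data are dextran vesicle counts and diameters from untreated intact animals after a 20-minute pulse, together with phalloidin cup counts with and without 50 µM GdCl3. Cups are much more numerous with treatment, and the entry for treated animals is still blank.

Enter the control rate provisionally, without multiplying it by the rise in cups. Estimate it as retained vesicles per pulse times mean vesicle volume times three. In intact Hydra, this treatment markedly increases cups without detectably increasing dextran-filled macropinosomes. Stalled or abortive cups can accumulate while internalizing nothing, so scaling by cups could greatly overstate water entry. The evidence is limited and permits a modest change. Revise the entry only after pulsing treated and control animals in parallel, washing them, and measuring filled vesicles across at least three independent preparations.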